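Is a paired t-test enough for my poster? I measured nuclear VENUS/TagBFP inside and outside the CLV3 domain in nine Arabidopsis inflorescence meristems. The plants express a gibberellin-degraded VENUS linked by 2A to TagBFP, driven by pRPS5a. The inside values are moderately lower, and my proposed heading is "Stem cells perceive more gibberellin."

That test could come out significant with no difference in perception, because pRPS5a-driven VENUS-2A-TagBFP dips centrally even when it lacks a degron. Your sensor has to dip further than that baseline.

Map a matched nondegradable line with the same settings and cell layer. Compute an inside/outside ratio per plant, then Q = sensor mean/control mean. Resample plants from both lines for a bootstrap interval, and keep your heading only if Q is convincingly under one. If the poster is due first, write "The reporter ratio is lower centrally, and the cause is unresolved."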